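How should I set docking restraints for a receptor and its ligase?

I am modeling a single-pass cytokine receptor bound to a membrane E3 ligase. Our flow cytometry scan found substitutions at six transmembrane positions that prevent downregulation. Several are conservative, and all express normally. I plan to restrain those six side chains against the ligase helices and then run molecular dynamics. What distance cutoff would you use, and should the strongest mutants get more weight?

Hold off on the restraints until you know that the native helix is needed. A substitution, however conservative, can interfere from a segment that the ligase merely tolerates. Docking will then build you a convincing interface around dispensable side chains, whatever cutoff you choose. The first three steps below matter most.

1. Order a receptor with its whole hydrophobic segment changed to the same number of valines. Leave the boundary anchors (often tryptophans), both juxtamembrane regions and the cytoplasmic lysines alone. Check that its surface level resembles wild type, because failed assembly or delivery makes the test uninformative.

2. Run it beside wild type and a resistant tail truncation. Score each as 1 − (log P − log B)/(log M − log B), using geometric mean staining with ligase for P, without ligase for M and on receptor-negative cells for B.

3. If it is still downregulated normally, discard the restraints on the replaced residues. Any native valines are untested, so try polyleucine for those. If it resists, you have support for a sequence requirement, more so if a different ligase still works on it.

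4. Mutate several residues beyond each end of the helix too. The determinant may lie just outside the membrane, in a region your model omits.

5. Revisit your scan using nonpolar and weakly polar changes. A recognition position should reject almost all of them, with further effects three, four and seven residues away. Hits that circle the helix and depend on what you inserted suggest interference.

6. If polyvaline resists, restore candidate residues to it and look for rescue. One residue may bring back only a small fraction of the response, so use replicates.

Even the surviving positions are only hypotheses for docking. Surface staining cannot prove contact or distinguish a receptor that fails to bind from one that never meets the ligase.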